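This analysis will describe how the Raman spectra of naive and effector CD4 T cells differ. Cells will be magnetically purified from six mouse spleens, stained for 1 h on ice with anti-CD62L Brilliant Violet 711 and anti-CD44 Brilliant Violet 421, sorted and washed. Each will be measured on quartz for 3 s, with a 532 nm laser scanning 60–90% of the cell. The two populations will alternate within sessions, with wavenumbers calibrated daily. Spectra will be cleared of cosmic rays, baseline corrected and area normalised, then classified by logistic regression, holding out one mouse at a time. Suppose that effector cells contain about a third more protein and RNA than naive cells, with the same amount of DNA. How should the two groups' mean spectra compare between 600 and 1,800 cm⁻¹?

The two mean spectra should show the same bands in modestly different proportions, with naive cells relatively stronger in DNA and effector cells slightly stronger in protein. The effector minus naive difference should dip near 785, 1,095, 1,375, 1,490 and 1,578 cm⁻¹, and rise a little near 1,003, 1,450 and 1,660 cm⁻¹.

This follows from area normalisation, which removes the overall increase in material and leaves composition. If DNA supplies roughly a fifth of the naive signal and the rest grows by a third, the total rises by about 27%. DNA's share then falls by about a fifth, while the protein and RNA shares rise by only about 5%. RNA contributes to most nucleic acid bands, so it will soften the dips, and its own gain near 813 cm⁻¹ will be slight. A lower ratio of 785 to 1,003 cm⁻¹ in effector cells should be among the clearest signs.

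The populations carry different dyes, so could fluorescence create a difference? It would have to fall between about 550 and 588 nm, which is where this Raman window lies. Brilliant Violet 421 is essentially unexcited at 532 nm, and any weak excitation of the 711 acceptor gives emission well beyond the window, so neither should alter the comparison.

We will therefore read this pattern, reproduced across held-out mice, as more protein and RNA per unit of DNA in effector cells.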